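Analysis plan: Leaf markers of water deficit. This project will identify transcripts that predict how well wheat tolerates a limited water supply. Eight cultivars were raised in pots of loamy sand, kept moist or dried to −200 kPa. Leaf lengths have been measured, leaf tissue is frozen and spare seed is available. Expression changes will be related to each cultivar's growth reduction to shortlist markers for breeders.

We will test whether root impedance reproduces the growth ranking before selecting markers. This much drying can bring even loose loamy sand to about 1 MPa, and 0.75 MPa stunts well-watered wheat, so our markers could merely predict sensitivity to hard soil.

We will measure wet and dry penetrometer resistance, then grow all cultivars in sand columns supplied with nutrient solution, under either 17 kg on a 14 cm disc or foam dummies. If stressed-to-control leaf length ratios rank cultivars similarly in columns and pots, markers will be provisionally labelled as impedance-associated.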